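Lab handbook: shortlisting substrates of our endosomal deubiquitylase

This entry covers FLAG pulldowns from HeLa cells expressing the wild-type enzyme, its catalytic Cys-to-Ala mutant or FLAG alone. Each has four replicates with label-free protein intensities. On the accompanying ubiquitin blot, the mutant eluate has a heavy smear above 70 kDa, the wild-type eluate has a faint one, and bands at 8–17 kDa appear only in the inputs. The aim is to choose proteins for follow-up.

An inactive deubiquitylase enriches substrates when it holds conjugates without cutting them. Some alanine mutants hold free ubiquitin instead and can lose substrates that wild type recovers. Ours carries conjugates and no detectable mono- or di-ubiquitin, so the usual trapping analysis applies.

1. Require twofold enrichment over FLAG alone at a 5% false discovery rate, to remove background.
2. Normalise to bait abundance, because expression can differ.
3. Shortlist the highest mutant-to-wild-type ratios, because trapped substrates accumulate.
4. Test those proteins for deubiquitylation in vitro, because binding does not prove cleavage.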